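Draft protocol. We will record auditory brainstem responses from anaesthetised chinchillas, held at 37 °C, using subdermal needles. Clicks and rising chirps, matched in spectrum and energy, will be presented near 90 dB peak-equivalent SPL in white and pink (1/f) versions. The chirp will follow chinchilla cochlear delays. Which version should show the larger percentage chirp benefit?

Comments. Borrowing human delays would be the obvious objection, but this sweep is fitted to the species.

More important is that strong inputs are being retimed as though each reached only its own receiver. When a receiver also responds to its neighbours' inputs, aligning the receivers can scatter the drive within each one.

Here the receivers are cochlear places, and intense low frequencies reach the base. Counting only realignment could therefore overrate the pink chirp.

In humans at this level, chirps shrink basal contributions, probably by separating on- and off-frequency drive. Pink spectra deepen the loss without raising the percentage apical gain, so they yield less benefit than white, even for wave V. Suspect that ordering in chinchillas, but test it.

1. Record all four stimuli in quiet and in spectrally matched noise, highpass-filtered at octave steps across the chinchilla's range.
2. Subtract successive responses to obtain bands, and align click and chirp waveforms within each.
3. Integrate absolute amplitude in windows suited to chinchilla latencies.
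4. Calculate 100 × (chirp − click)/click per band. If the suspicion holds, basal values should be negative, and more so with pink.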